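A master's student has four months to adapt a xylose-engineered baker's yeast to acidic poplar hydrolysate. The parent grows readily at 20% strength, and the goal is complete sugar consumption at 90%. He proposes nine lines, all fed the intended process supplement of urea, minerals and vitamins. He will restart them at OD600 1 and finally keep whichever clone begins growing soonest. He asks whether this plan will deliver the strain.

Question 1. What might his plan actually select?

It may select tolerant yeast that leave xylose behind. The cells work through hexoses and acetate before xylose, so if poor nutrition halts growth early, a better xylose consumer probably gains no advantage.

Question 2. How should he change the passages?

He should give most lines, perhaps six, 10 g/L yeast extract so that they grow dense and enter the xylose phase. The rest can keep the process supplement. All should restart at OD600 0.1 or less, because a large inoculum can withstand the hydrolysate without adapting. The basis for this advice is slim, so he should assay xylose at each plateau. If the mineral lines finish it, extract may be needless.

Question 3. How can he find a clone that works without extract?

He should grow isolates from every line in 90% hydrolysate with the process supplement. Some clones evolved with extract can consume xylose there, while others grow poorly. The winner should leave the least xylose and make the most biomass, with lag considered afterwards.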